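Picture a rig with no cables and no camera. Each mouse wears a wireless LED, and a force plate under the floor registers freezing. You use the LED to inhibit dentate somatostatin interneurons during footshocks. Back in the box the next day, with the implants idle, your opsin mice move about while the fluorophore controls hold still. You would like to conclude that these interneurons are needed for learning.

Before you do, switch those implants back on. Inhibition released a subset of granule cells, probably drawing them into the memory, and the box alone may be unable to call them up.

Ideally, test a day after training, ahead of the ordinary unlit recall session. Give no shocks. Record two minutes unlit, three lit at the training settings, and two unlit. Do this in both the original box and a very different one, counterbalancing the order. Why both? Somatostatin silencing can bring out freezing in a new place, but other manipulations may need the original surroundings. Labs disagree here, so check your own preparation.

Now take percent freezing while lit, subtract the first unlit value, and compare with your fluorophore controls. Opsin mice shocked without light should show no increase.

If freezing climbs and falls with the light in either box, and only after pairing, a fear association was stored, though perhaps to the inhibition itself. If every test fails despite verified silencing, impaired formation becomes plausible but remains unproven.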